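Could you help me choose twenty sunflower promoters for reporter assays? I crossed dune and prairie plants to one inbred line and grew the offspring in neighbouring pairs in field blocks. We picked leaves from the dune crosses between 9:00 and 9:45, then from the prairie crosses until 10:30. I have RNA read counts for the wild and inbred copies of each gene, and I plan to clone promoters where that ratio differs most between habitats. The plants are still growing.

Resample before you clone, because your ranking confounds habitat with picking time. The inbred copy is an imperfect control, since two alleles can react differently as the morning advances. Over a window like yours, order can move more genes' ratios than ancestry does, and no covariate reliably untangles consecutive groups.

Pick both members of each pair together, logging order and team. Regress each gene's log2(wild/inbred) on habitat, block, team and a cubic in order within team, using precision weights. Choose your twenty from the adjusted habitat effects, and label the existing list as confounded.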